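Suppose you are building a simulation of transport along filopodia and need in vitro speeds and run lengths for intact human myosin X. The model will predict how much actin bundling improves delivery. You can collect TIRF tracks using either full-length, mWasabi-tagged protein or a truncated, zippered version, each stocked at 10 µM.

**Which protein should supply the parameters?**

Choose the full-length one. Despite weak coiled-coil dimerization and autoinhibition, it runs on filaments and fascin bundles without added cargo.

**How should you collect its tracks?**

Dilute to 7 nM just before loading. Image at 30 °C in 50 mM KCl, pH 7.0, with 0.5 µM calmodulin and 1 mM ATP.

**Why not default to the zipper?**

It mimics the intact motor less closely on single filaments, which could distort the predicted benefit of bundling. Fit the model to full-length runs on both tracks.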